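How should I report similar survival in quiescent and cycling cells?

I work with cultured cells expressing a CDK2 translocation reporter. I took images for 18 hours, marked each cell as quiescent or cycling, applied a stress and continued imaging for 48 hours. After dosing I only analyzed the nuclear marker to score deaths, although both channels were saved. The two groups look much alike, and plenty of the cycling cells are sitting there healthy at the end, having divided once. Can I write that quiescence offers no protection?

Those healthy cells that divided only once deserve attention, because they may have become quiescent. Depending on the stress, anywhere from about a fifth to nine tenths of cycling cells can do so. If a fraction f converts, then:

S(initially cycling) = f × S(converting) + (1 − f) × S(persistent), where S is survival.

Should three quarters convert and survive like quiescent cells, a 40-point advantage would appear as 10. You cannot yet rule out protection.

1. Go back to the saved reporter channel. This step matters most. Measure the cytoplasmic-to-nuclear ratio through the whole movie, descendants included, ideally at intervals of about 12 minutes.

2. Assign each cell present at dosing to one lineage class: already quiescent, converting, or persistently active until death or the final frame.

3. Define conversion as daughters staying at or below 0.5 from three hours after anaphase, or an active cell falling below 0.6 without mitosis. Tune these cutoffs on untreated traces, set a rule for discordant sisters in advance, and ignore drops just before death.

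4. Score death as nuclear condensation without division, ending a lineage when its last member dies. Show three Kaplan–Meier curves and the class proportions at each dose beside your original comparison. Since dividing gives a lineage extra chances, repeat with each cell's weight halved at division.

5. Early deaths land in the persistent class by default, inflating the apparent benefit. Choose a time after most conversions, classify the cells alive then, and compare their subsequent survival.

6. Run wild-type and p21-knockout cells with stress and vehicle. Knockouts lack spontaneous quiescence, so protection predicts worse survival beyond their baseline difference. That supports causation without proving it, as p21 has other jobs.

The support for this approach comes from one nontransformed epithelial line and does not cover long-term regrowth. Measure your own f, and keep two groups if conversion is rare.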